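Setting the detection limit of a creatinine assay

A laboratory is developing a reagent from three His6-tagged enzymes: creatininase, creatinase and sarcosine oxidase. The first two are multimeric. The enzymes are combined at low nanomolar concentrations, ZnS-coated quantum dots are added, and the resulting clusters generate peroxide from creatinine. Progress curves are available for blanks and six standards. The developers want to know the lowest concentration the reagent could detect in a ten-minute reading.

The detection limit depends on how much product forms early, so settle the assembly procedure before calibrating. Multimeric tagged enzymes cross-link the dots, binding so quickly and tightly that their order of arrival probably fixes their neighbors. Adding them in pathway order tends to give more flux than premixing, and reverse order gives less. The existing curves may therefore understate the attainable sensitivity.

1. Place buffer and dots in a tube. Add creatininase, creatinase and sarcosine oxidase in that order, mixing gently and waiting 10 minutes after each.
2. Make a second preparation in which each enzyme is preceded by one third of the dots, with 10 minutes between additions. This can raise flux further, presumably because fresh surface captures more enzyme.
3. Prepare premixed and particle-free controls at identical enzyme concentrations.
4. Give everything the same final incubation, then add creatinine and the detection reagents. Assay in triplicate without shaking, which weakens channeling, and keep the fastest preparation.
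5. Titrate the dots at fixed enzyme concentrations. More dots make larger clusters and can increase product severalfold.
6. Measure each enzyme's kinetic constants on the dots, since binding can change them, and simulate the cascade to choose enzyme ratios.
7. Repeat the blanks and standards with the final reagent. Calculate the detection limit as 3.3s/m, where s is the standard deviation of the blank and m is the slope of the ten-minute signal against concentration.

Confirm the limit with standards close to it, because channeling can fail where a scarce intermediate meets a step with little driving force. Results also differ among laboratories, and the proposed arrangement of neighbors is unconfirmed. Let the comparison in step 4 decide whether your reagent benefits.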